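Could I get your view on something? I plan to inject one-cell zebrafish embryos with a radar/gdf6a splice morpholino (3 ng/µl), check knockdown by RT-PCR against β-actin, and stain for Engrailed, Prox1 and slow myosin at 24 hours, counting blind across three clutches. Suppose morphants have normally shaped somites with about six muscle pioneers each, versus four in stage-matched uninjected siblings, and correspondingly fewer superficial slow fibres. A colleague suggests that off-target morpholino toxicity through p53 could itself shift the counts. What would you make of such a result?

I start with the size of the shift. A somite has roughly twenty slow fibres, so going from four pioneers to six, with matching superficial losses, means about two cells changing identity while the total holds steady.

Could p53 do that? Its usual effects are apoptosis, especially in neural tissue, and delayed development. I would expect fewer cells or misshapen somites, whereas you have 50% more pioneers in normal, stage-matched somites. Toxicity would have to promote one fate selectively, which seems unlikely. Losing Radar explains it directly: BMP signalling opposes Hedgehog-driven Engrailed expression, so reducing it should recruit extra pioneers from the same adaxial pool.

I also wonder about the dose. Taken literally, 3 ng/µl in roughly 1 nl delivers 3 pg, about a thousandth of the usual few nanograms. That would make toxicity even less plausible, but knockdown would be improbable too, so I suspect you mean 3 ng/nl. Check the units before injecting. Your RT-PCR will show whether splicing is disrupted, and a few nanograms should remain effective through early somitogenesis, when these fates are set.

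With knockdown confirmed, I would read the result as evidence that Radar normally limits pioneer specification, with its loss converting about two prospective superficial slow fibres per somite into pioneers. Co-knockdown of p53 would answer your colleague directly, and a gdf6a mutant would establish gene specificity more firmly, but I expect the shift to persist.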